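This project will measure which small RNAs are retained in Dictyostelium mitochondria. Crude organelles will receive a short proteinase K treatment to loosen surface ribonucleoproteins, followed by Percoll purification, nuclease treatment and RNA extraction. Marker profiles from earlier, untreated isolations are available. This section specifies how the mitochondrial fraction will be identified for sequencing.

Band position reflects both the organelle and any membranes tethered to it. Proteolysis can therefore increase the density of intact mitochondria, probably by releasing buoyant fragments of other organelles. A collection window copied from our untreated profiles could yield mostly contaminant RNA.

Each isolate will be divided into digested and mock-treated portions. Both will be loaded on isotonic gradients containing 4 mL of 25% Percoll over 2 mL of 35% and 2 mL of 50%, with the last layer serving to catch denser mitochondria. Centrifugation will last 60 minutes at about 42,000 g and 4 °C in a swinging-bucket rotor.

We will recover the two interfaces separately and measure a matrix marker and contaminant markers in each. The fraction for sequencing will be selected on mitochondrial recovery and enrichment, provided that an intermembrane-space protein remains protected. No fraction will be accepted as pure or rejected as broken because of its depth.

Our working expectation is a move from 25%/35% to 35%/50%, as occurs in Acanthamoeba. It may not carry over to Dictyostelium, so the paired marker profiles will govern selection.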